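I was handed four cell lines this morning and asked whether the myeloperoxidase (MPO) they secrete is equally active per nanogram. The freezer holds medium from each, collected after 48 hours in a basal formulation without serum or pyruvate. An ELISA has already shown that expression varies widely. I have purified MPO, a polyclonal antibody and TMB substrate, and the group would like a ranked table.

I could thaw those tubes and divide activity by antigen, but what happened to the enzyme during those two days? Cells and illuminated medium make hydrogen peroxide, which permanently disables MPO without hiding it from the ELISA. Each line inflicts a different loss, and leaving out scavengers probably increased it. My table might just rank peroxide exposure.

So I need new cultures, with catalase present while MPO is being secreted. I'll use complete medium, keep it dark and replace it every 24 hours. Since 0.5 µM catalase is only a starting guess, I'll titrate to one dose where specific activity levels off in all four lines. My controls will be cultures lacking catalase and untransfected cells receiving it.

Each harvest gets 50 nM catalase and 1 mM PMSF, a spin, and storage at −80°C.

Catalase would also eat the TMB reaction's peroxide, so I'll immunocapture MPO and wash first. The ELISA gets separate wells and the same standard. I'll report 100 × active/total MPO, and suspect intrinsic differences only where gaps survive saturating catalase.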